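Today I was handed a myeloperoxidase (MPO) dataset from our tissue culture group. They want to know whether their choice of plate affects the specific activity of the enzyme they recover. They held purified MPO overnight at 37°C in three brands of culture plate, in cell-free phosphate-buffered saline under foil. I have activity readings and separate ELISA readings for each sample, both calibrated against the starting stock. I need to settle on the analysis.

I should use the ordinary calculation, 100 × active MPO / total MPO, and compare replicates across brands. I would distrust that ratio as a measure of intrinsic activity in conditioned medium, where peroxide from cells and light exposure inactivates MPO that the ELISA still detects. That would call for catalase during culture, washed away after antibody capture. These wells, however, held purified enzyme in plain saline in the dark, so neither peroxide source was present. I will check that the readings are in range and proceed with the existing data.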